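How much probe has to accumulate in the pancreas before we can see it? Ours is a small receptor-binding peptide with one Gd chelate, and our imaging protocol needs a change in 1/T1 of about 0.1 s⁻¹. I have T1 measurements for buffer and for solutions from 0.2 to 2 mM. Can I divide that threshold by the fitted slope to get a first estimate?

A peptide chelate's relaxivity can rise with concentration, apparently because the molecules associate and tumble more slowly. Your slope could therefore make the required concentration look about half its real size.

Extend your series down to 0.02 mM, replicating the blank and dilute tubes. Compute r1 = (1/T1 − 1/T1 of buffer)/c for each, and plot against log c. Use your slope only if those values are constant. Otherwise, divide 0.1 s⁻¹ by the dilute plateau value. Evidence covers few peptides, so let your plot decide, and remember that tissue relaxivity may differ.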